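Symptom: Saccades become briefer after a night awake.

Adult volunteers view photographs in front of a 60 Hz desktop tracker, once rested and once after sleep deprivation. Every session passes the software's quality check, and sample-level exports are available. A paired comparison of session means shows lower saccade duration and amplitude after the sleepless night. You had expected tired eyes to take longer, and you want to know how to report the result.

Possible cause: Drooping lids may hide the pupil more often in tired sessions. At this rate a saccade lasts roughly three samples, so a tiny interruption can shorten it, break it in two or hide it. Longer movements are more vulnerable. Pairing does not cancel this, because tracking changes within each person, and passing the quality check does not make sessions equivalent.

Remedy: Put missing data into the model, treating any additional tasks separately.

1. For each session, find the percentage of samples flagged invalid during viewing. Compare conditions with a signed-rank test, since sessions are paired, and graph each measure against that percentage.

2. Fit `outcome ~ condition + age + sex + (1 | participant)`. The random intercept is needed because each volunteer supplies two rows.

3. Fit `outcome ~ condition + age + sex + percent_invalid + (1 | participant)`, with the percentage as a continuous slope. This matters most. It may seem wrong to adjust for something that sleep deprivation itself causes, but an eyelid concealing half a saccade has not made that saccade shorter. Run this fit even if most sessions lose less than 1%.

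4. Tabulate both condition effects and the loss slope, each with its confidence interval. State whether the effect became smaller or merely less precise, as can happen when condition and loss are correlated.

5. Look for a range of loss shared by rested and tired sessions. Without one, the model cannot disentangle them. Where a few sessions dominate, repeat the fit without them or use `log(1 + percent_invalid)`.

Interpretation: Only an effect that persists is robust to data loss. Report any other as indistinguishable from a change in tracking quality. It might still be real, because the sleepiest people may have both the most gaps and the most altered movements. The size of this bias is poorly established, so let your two fits show how much adjustment matters here.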